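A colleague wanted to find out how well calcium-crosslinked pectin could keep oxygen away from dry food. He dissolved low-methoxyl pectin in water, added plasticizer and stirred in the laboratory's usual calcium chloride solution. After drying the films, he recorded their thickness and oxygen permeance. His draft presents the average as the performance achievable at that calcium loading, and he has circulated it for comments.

**Review.** The average describes films made with one particular salt. The same calcium loading may perform better with a different counter-ion. In water alone, calcium chloride can leave the mixture near pectin's pKa of 3.5. The weakly basic acetate and propionate salts give about pH 4.4–4.8, raising carboxyl ionization from around half to roughly 90–95%. Lower oxygen permeance tends to follow, plausibly through fuller crosslinking.

Before drawing his conclusion, he should repeat the preparation, replacing every 111 mg of anhydrous chloride with 186 mg anhydrous calcium propionate or 176 mg calcium acetate monohydrate. Swapping equal weights would underdose the calcium. He should add the dissolved salt slowly, record the cooled mixture's pH, and make sure the more viscous liquid spreads evenly. Plasticizer and drying should match those of a parallel chloride batch.

Since reports from different groups disagree, he needs to establish the benefit in his own material. That means testing replicates at the humidity of intended use and comparing the product of permeance and thickness, so that a thicker film is not mistaken for a better formulation.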